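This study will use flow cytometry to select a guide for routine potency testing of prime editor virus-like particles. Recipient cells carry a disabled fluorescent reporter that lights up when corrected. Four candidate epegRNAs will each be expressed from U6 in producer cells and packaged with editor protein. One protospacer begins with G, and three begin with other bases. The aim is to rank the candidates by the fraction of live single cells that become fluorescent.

Conventional cloning would prepend G to three candidates, confounding their rank with spacer length. Because particle-delivered editor is scarce and transient, that extension can depress editing severalfold. We will therefore build those three as 20-mers, both with the native first base and with G replacing it, and verify that the vector adds nothing. Each candidate will be ranked by its best 20-mer, using replicate wells at matched, subsaturating particle doses. Since the penalty is documented at few sites, extended versions will be prepared in parallel and analyzed as comparators.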